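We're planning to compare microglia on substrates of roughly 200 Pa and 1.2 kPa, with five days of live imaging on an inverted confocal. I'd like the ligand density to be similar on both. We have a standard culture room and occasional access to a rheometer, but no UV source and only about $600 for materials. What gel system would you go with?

I'd use polyacrylamide on glass-bottom dishes. It polymerizes without UV, stays stable for five days, and lets you set stiffness largely independently of the coating. For UV-free coupling, include a fixed amount of acrylic acid and activate it with EDC/NHS. Small packs should fit your budget, especially if you can borrow gel reagents.

Assuming you mean Young's modulus, start near 3% acrylamide with 0.03 to 0.04% bis for the soft gel, and 5% with 0.04% bis for the stiff one. Include about 0.1 to 0.2% acrylic acid in both, neutralize, degas, and add 0.1% APS and 0.1% TEMED. Acrylic acid increases swelling, so check gels equilibrated in medium on the rheometer and adjust. Young's modulus is about three times G′, making your targets roughly 70 and 400 Pa.

Treat the glass with aminosilane followed by 0.5% glutaraldehyde, then cast under a hydrophobic coverslip for 30 to 45 minutes. Aim for 70 to 100 µm after swelling, and check that your objective can focus through it. Lift the coverslip under buffer because the soft gel tears easily. Handle the toxic monomer as a purchased solution.

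Wash, activate with 50 mM EDC and 25 mM NHS in MES at pH 6 for 20 minutes, rinse quickly, and couple your ligand overnight at 4 °C. I'd use 100 µg/mL poly-D-lysine for primary microglia, or 20 to 50 µg/mL fibronectin if integrin signaling is the question. Compare surface fluorescence using labeled ligand, and adjust the coating concentrations until they match. Wash thoroughly with sterile PBS and soak overnight in medium.

Run one five-day pilot with humidity, CO2 and minimal laser power, since phototoxicity can change microglial behavior. A few embedded fluorescent beads make the surface easier to find.

If coupling proves troublesome, polydopamine is an easy UV-free alternative, though less chemically defined. Thiol-crosslinked PEG with RGD gives tighter ligand control and suits 3D culture, but would stretch your budget. If your targets are G′ values, another clear gel is 0.3 wt% acid-soluble tilapia collagen, crosslinked without neutralizing. Start near 25 and 80 mM EDC, with NHS at a tenth of that so stiffness rises steadily with dose. You would still need to check stiffness, ligand density and working distance.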